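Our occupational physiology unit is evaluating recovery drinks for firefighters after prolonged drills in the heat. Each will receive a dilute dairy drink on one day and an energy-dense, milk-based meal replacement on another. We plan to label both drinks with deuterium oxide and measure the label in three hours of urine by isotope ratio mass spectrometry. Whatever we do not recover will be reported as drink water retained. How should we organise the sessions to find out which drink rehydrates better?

Build the sessions around a complete water balance, with stool measured after both drinks. Label missing from urine may be in body fluids, in the bowel or down the toilet. It also mixes with existing body water, so its recovery does not measure net water gain.

The bowel matters most for your comparison. After strenuous work, carbohydrate in a dense milk drink can go unabsorbed, even in people who usually digest dairy comfortably. It holds water in the gut, and the extra stool can wipe out or overturn an apparent advantage.

1. Provide a day of food low in fermentable carbohydrate before each drill.
2. Weigh servings and deduct solids to obtain their water. Include other food and drink, and record lactose and the carbohydrate dose per kilogram.
3. Extend recovery to four hours or more, since your current cutoff may precede peak bowel symptoms. Telephone later to ask about diarrhoea.
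4. Supply separate urine and stool containers. Weigh every stool, describe its consistency and dry a sample to determine its water fraction. A session without a movement counts as zero.
5. Take breath hydrogen and symptom scores before drinking and every half hour. An increase beyond 10–20 ppm points to malabsorption, which may be symptomless, but cannot be converted into millilitres.
6. Compute retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.
7. Display every firefighter's difference between drinks, because a few large stools can control the average. If drying is impractical, use fractions from 0.75 to 0.90 and call any ranking that flips unresolved.
8. Cross-check with nude mass, plasma osmolality and plasma volume, remembering that mass includes gut contents.

Published evidence is too sparse to supply a standard stool allowance or to condemn the meal replacement. Your collections will show whether the loss matters for these drinks.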